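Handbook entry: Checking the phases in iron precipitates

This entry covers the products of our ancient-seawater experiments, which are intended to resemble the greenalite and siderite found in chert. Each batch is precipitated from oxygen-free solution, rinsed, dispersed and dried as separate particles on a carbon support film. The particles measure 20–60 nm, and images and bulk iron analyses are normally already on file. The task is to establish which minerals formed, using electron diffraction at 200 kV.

Use ordinary low-dose diffraction. When these minerals are enclosed in crystalline quartz, host reflections and double diffraction obscure their patterns, and it pays to amorphize the quartz with the beam first. These particles lie separately on carbon, with no quartz in the beam path. Preliminary irradiation would remove nothing and could damage them.

1. Transfer the grid with as little air exposure as possible, because fine ferrous particles oxidize readily.
2. Calibrate the camera length with a standard such as gold, using the same lens settings as for the sample, because every spacing depends on that scale.
3. Search at low intensity and blank the beam during pauses to preserve the crystals. If iron valence matters, measure it first with a defocused probe, since chemistry can change before spots fade.
4. Select an isolated particle, so that the pattern belongs to one crystal. Use a nanobeam if its neighbors are too close for the aperture.
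5. Find plates standing edge-on, or tilt toward that orientation, to reveal basal reflections. Set the camera length and beamstop so that spots 0.43 nm⁻¹ apart can be distinguished.
6. Record immediately and use this first pattern for indexing, because it represents the least altered material. The carbon contributes only diffuse background.
7. Convert each reciprocal distance |g| with d = 1/|g|, and check the angles too. Siderite gives 3.59, 2.79, 2.35 and 1.73 Å. Assign greenalite when the roughly 23 Å superlattice accompanies the 7.2 Å basal spacing, because the basal spacing alone fits related silicates.
8. Take a second pattern without tilting to check stability. Fading indicates damage, and newly appearing reflections at 2.97 and 2.53 Å suggest magnetite formation.
9. Repeat on several particles and collect X-ray spectra, because a batch may contain more than one phase.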